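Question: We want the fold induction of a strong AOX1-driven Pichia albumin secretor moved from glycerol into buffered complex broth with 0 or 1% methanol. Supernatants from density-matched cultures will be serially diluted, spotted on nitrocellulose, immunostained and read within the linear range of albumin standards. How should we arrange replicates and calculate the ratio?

Best answer: An "off" condition used as a reference makes me pause, since leftover activity can make it resemble "on". Lights switched off in an MRI room can still emit radio noise, probably because their power supplies stay live.

On colony blots, a strong Pichia secretor can likewise stain as darkly without methanol as with 1%, probably because accumulated protein saturates the stain. But for a small output to pass as a large one, the readout has to flatten, and you are reading where signal follows amount. Any uninduced albumin is simply the denominator you want.

Go ahead with three independent starter cultures, splitting each between the two conditions. Convert spots to concentrations, correct for dilution, divide induced by uninduced within each pair, and report the geometric mean with the individual ratios.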